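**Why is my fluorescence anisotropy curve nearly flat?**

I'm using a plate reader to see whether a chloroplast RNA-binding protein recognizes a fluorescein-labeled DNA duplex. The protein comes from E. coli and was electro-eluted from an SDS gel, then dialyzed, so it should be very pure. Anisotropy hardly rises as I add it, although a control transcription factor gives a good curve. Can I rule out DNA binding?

**Best answer:** What stands out is an RNA-binding protein made in bacteria, with no check for RNA. Host RNA can follow it through SDS purification and obstruct DNA binding, whatever the readout.

Collect parallel curves for RNase A/T1-pretreated and undigested protein. Add wells containing just duplex and matching RNase, because RNase A binding could raise anisotropy. Believe a flat curve only after establishing that the digested protein stays soluble and contains no RNA. If digestion leaves RNA or causes precipitation, try repurifying by anion exchange or with on-column urea washing and refolding.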